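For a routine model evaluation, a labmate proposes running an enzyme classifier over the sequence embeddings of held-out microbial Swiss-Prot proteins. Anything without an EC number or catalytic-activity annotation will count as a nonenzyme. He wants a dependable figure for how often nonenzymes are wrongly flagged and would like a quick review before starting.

Most people would first restrict the set to well-annotated entries. Yet even then, only about three fifths have support for a noncatalytic role, and some have annotations pointing to catalysis.

Have him sort every negative by its current record, predictions unseen, into enzyme, likely enzyme, supported nonenzyme or uncertain, screening for inhibitors, pseudoenzymes and noncatalytic subunits along the way. Each group's count and average enzyme probability will show whether higher scores coincide with doubtful labels. He should finish that comparison before interpreting any rate as error on true nonenzymes.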